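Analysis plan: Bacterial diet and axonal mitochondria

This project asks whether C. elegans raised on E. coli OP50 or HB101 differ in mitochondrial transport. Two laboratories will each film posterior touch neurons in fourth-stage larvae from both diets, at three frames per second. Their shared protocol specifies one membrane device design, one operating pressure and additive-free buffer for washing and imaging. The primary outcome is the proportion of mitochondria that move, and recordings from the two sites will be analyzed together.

The recordings will be combined as proposed. Merging transport datasets becomes misleading when some animals have received levamisole, because it raises the moving fraction about twofold while slowing anterograde movement. Both sites here use the same mechanical restraint in additive-free buffer, so the design needs no drug calibration arm or immobilization covariate.

Scorers blinded to diet will examine a predefined axon segment over a fixed interval. A mitochondrion will count as moving if it covers at least 0.6 μm over five frames. Movies in which stationary objects jitter beyond that distance will be excluded before unblinding.

Each animal will contribute one proportion, calculated as its moving count over its total count. We will fit an analysis of variance with diet as the factor of interest and laboratory as a block, and report the diet difference with a 95% confidence interval.

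Secondary outcomes will be speed and flux in each direction, with Holm correction. Flux per hour per 100 μm will equal 100 times the moving count, divided by the product of hours and micrometers observed. Pilot variance will determine sample size.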